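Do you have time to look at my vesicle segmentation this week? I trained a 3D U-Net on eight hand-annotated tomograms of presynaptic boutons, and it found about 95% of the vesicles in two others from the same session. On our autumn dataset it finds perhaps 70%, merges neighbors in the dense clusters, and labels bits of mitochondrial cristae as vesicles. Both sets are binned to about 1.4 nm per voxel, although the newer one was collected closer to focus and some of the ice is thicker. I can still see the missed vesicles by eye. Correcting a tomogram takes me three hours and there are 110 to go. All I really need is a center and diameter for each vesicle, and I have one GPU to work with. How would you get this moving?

I'd fine-tune your existing network on the autumn data, since lower defocus and thicker ice have probably shifted the contrast. Fully correct 10 to 15 small crops covering dense clusters, thick ice and mitochondria labeled as background. Normalize both datasets identically, mix them, and train at about 1e-4 with noise and blur augmentation.

To separate neighbors, predict eroded interiors, use them as watershed seeds, and fit spheres to the membranes for centers and diameters. Rejecting poor fits and diameters outside roughly 25 to 70 nm should remove most cristae.

I can't inspect the volumes from here, so check against two held-out autumn tomograms before running all 110. If recall stays below 90%, try pretrained SynapseNet or CryoVesNet, then click the missed centers instead of painting masks.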